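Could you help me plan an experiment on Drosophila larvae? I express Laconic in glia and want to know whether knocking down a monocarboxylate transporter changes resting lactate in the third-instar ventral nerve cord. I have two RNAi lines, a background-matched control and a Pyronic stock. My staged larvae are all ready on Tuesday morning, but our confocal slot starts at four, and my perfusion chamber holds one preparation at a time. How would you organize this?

I would fix the nerve cords in the morning and image them at four, provided a pilot works. You might expect fixation to erase the signal by releasing lactate and crosslinking the sensor. In adult fly brains, however, relative differences remain readable after brief cold fixation, possibly because the sensor's conformation is preserved. Working through a live queue would instead let your larvae drift apart in age.

The evidence is thin and comes from adult mushroom bodies, so start with the pilot.

1. Bathe fresh control nerve cords in either 40 mM lactate or PBS alone, then follow steps 3 to 5. Lactate should lower YFP/CFP. Use that shift and the scatter between animals to choose your sample size. If there is no shift, you cannot interpret a null result and should image live.
2. On Tuesday, dissect all three genotypes in PBS, keeping the delay before fixation short and equal.
3. Fix in ice-cold 4% paraformaldehyde. Choose one duration between 30 and 45 minutes and use it for everything.
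4. Rinse, mount in one medium and keep the slides dark at 4°C. Store lactate controls alongside them, because shelf life is not established.
5. Excite near 458 nm and collect the sensor's own donor and acceptor emission. Remove background by linear unmixing and calculate R = YFP/CFP.
6. Analyze each anatomical region separately, with one value per larva, because pooling can hide a local effect. A higher R means less lactate.
7. Measure a region where the transporter is scarce, if one is known. It should not change.
8. Repeat with Pyronic in separate larvae. Opposite shifts would argue against an artifact of the shared fluorophores, although your transporter need not move the metabolites in opposite directions.

Report the direction of any difference. Concentrations are beyond this assay, and transport rates need live imaging.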